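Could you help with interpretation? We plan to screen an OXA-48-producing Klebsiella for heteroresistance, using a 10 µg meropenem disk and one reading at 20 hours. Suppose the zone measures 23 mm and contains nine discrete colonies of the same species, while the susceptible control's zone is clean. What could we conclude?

A single overnight look at inhibited cells makes me pause, since short observation can turn "not yet" into "never". Some heme-binding proteins seem inactive simply because their signal takes hours to develop. Likewise, OXA-48-like producers may need 40 hours to show colonies, leaving a clear overnight zone undetermined.

That mistake needs an absence to misread, though, and your colonies would already be there. More time could add to them but could not undo the finding. Score the isolate as screen-positive at 20 hours, record the count and time, and finish the screen there. As with any positive screen, firm proof of heteroresistance would come from comparing the colonies' minimum inhibitory concentrations with the parent's and from population analysis profiling.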